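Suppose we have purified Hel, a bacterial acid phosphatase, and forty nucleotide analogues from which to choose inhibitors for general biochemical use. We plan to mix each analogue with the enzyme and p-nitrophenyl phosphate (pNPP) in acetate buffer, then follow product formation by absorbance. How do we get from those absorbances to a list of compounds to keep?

Begin with what produces a reading. The enzyme releases p-nitrophenol, whose colour depends on pH. Stopping timed 60 µL samples in 100 µL of 3 M NaOH puts them all on the same scale at 405 nm. While the reaction is linear,

A(t) = A₀ + k(v + b)t,

where v is the enzymatic rate, b is background hydrolysis and k converts product to absorbance. Subtracting the slope of an enzyme-free blank leaves kv. Dividing by the corrected slope of a ligand-free control cancels k:

R = v(with ligand) / v(without ligand).

R below 1 means inhibition, and R above 1 means stimulation.

Nothing in this division cancels the influence of the reaction conditions on what the ligand does. For purified Hel with pNPP, 100 µM cyclic AMP gives R above 1 at pH 5.6 and below 1 at pH 8. Whether pH itself or the accompanying buffer change is responsible is unknown. Either way, the acidic ratio cannot tell us even which side of 1 the alkaline ratio lies on. Each analogue needs two ratios, obtained as follows.

1. Prepare 50 mM sodium acetate at pH 5.6 with 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. For pH 8, try Tris in place of acetate.
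2. In both, assay 15 nM enzyme with 1 mM pNPP and 100 µM analogue, alongside controls and blanks.
3. Stop and read the samples, fit linear slopes, and calculate each R from the control in the same buffer.
4. Make sure the denominator is clearly above background. If pH 8 is slow, incubate longer, since inhibition can be stronger where activity is lower. Drop that condition only if extra time or enzyme yields no activity.

The selection rule follows. Keep an analogue if either ratio is reproducibly below 1, and confirm it at the pH and in the buffer where it will be used.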